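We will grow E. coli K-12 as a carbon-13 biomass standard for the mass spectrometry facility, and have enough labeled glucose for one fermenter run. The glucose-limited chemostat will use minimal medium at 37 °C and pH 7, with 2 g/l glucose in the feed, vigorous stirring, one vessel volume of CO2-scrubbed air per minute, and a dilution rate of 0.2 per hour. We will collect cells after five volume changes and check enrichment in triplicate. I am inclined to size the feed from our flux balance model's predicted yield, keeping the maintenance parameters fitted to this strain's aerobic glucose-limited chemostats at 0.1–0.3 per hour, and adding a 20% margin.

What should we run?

With only one run's worth of label, the obvious worry is that the model overestimates yield and leaves you short of cells. That would be a serious risk if its maintenance parameters came from batch growth, another strain or a very different growth rate. Here they were fitted to the same strain under the same limitation, and 0.2 per hour lies in the middle of the fitted range. The prediction is essentially an interpolation, and I would expect its error to fall comfortably within 20%. The heavier isotope should alter growth too little to matter.

Nor does the culture look likely to stray from the conditions the model describes. Acetate overflow would waste label, but it normally sets in at appreciably faster growth, and washout is further away still. A feed of 2 g/l should support a little under 1 g/l of dry biomass, whose oxygen demand is easily met by your stirring and airflow. Scrubbing the air could lengthen the initial lag, since the cells need some bicarbonate, but an established culture should respire enough to supply its own.

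Dilution of the label is the other way the standard could disappoint. Scrubbing removes the main outside source of unlabeled carbon, and the CO2 the cells refix will come from labeled glucose. After five volume changes, about 0.7% of the starting biomass remains, so even a wholly unlabeled starting culture would contribute little, and an unlabeled inoculum grown up on labeled medium would contribute almost nothing. Waiting longer would spend scarce glucose for a small gain. Your triplicate measurements will describe only this batch, but that is exactly what the facility needs to know.

Run the chemostat as proposed, sizing the feed from the predicted yield with the 20% margin and collecting after five volume changes.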